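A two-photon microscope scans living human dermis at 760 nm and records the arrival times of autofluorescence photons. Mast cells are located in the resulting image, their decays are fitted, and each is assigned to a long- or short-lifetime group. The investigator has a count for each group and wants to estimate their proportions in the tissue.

Choose the exposure and detection threshold from the long-lifetime cells. The reason follows from how a cell enters the count.

At a given depth, its binned signal is approximately N = kP²At, where k is its brightness coefficient, P is power, A is binned area and t is exposure. Unsensitized cultures suggest that k is larger for long-lifetime cells. In living dermis, for unknown reasons, k is instead about 2.5 to 2.7 times larger for short-lifetime cells.

A common threshold therefore passes short-lifetime cells more readily. With true numbers L and S and detection probabilities pL and pS, the observed long fraction is pL·L/(pL·L + pS·S). This falls below L/(L + S) whenever pL is less than pS, however many fields are collected.

To bring pL toward one, fix A and a safe P. Then N is proportional to t, giving t = pilot time × required photons / long-group pilot photons. Put the threshold below that group's signal.

The ratio comes from a single instrument, so measure yours at matched depths. Finally, rescan longer with a lower threshold. An increased long fraction shows that pL was too low.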